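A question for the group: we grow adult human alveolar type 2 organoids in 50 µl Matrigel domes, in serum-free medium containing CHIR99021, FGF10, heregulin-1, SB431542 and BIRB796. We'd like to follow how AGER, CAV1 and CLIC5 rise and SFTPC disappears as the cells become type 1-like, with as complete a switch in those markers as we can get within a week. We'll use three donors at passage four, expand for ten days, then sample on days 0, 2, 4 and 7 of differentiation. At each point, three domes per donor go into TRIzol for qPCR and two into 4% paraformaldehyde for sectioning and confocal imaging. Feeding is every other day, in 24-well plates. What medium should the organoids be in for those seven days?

The simplest course is to withdraw the expansion factors, so let's ask whether that would be enough. CHIR99021 and FGF10 sustain the type 2 state, heregulin supports proliferation, and SB431542 blocks TGF-β signalling that can help cells leave that state. Removing them should lower SFTPC. But the expectation that type 1 cells then appear readily comes largely from mouse cells and from cultures spread on stiff surfaces. Ours are adult human cells in soft Matrigel, where losing type 2 identity need not mean gaining type 1 identity.

Could we add serum? Human serum can induce type 1 markers in these organoids, so it is a reasonable option, but its activity varies by lot and it gives us little control over completeness. Adding TGF-β is less attractive, since sustained exposure risks holding cells in a transitional state. Plating on glass would promote spreading, but would give up the domes we plan to section.

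What spreading and stretch normally supply is nuclear YAP and TAZ, central drivers of the type 1 program. We can provide that within the dome by inhibiting the LATS kinases. A small molecule should penetrate 50 µl of gel easily, and a week should be enough for a strong transcriptional response. Keeping the expansion factors alongside it would set the two programs against each other, so we still need the withdrawal. Since YAP can drive some of these markers fairly directly, the result would be type 1-like, which is what we are asking for.

I am fairly confident of strong AGER, CAV1 and CLIC5 induction with a steep fall in SFTPC, though less sure that every cell in every donor will switch. After collecting day 0, we should wash the domes and use our serum-free base without CHIR99021, FGF10, heregulin-1, SB431542 or BIRB796, and without any EGF, adding the LATS inhibitor TRULI (LATS-IN-1) at a typical 10 µM, fresh at every feed.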